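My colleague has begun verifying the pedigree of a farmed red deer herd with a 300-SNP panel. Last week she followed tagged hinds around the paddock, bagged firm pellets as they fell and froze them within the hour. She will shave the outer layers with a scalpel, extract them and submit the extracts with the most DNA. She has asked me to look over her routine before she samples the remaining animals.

Her samples are admirably fresh, and she is right that deer cells lie on the surface. Even so, freezing followed by shaving can leave most of a panel blank. The change that matters is to recover those cells in the paddock.

She should carry wide tubes containing her kit's initial volume of lysis buffer, put one new pellet in each, and shake enough to wash it all over without splitting it. The agitation is essential. She should then remove the pellet, chill the liquid and freeze it at −20°C as soon as she can. That liquid enters the first extraction step within a month.

I would also stop ranking extracts by yield, since much of that DNA belongs to microbes and forage. The useful score is the number of uncalled loci divided by 300.

Washing can come close to tissue in koalas, but she cannot assume the same for deer. She should resample a few hinds, settle on a shaking routine, and compare missingness and genotype agreement with their frozen pellets before continuing through the herd.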